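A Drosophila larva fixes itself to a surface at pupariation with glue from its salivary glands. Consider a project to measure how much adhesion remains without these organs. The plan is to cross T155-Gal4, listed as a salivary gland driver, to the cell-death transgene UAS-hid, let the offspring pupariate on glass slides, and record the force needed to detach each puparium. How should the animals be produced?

The planned cross will supply nothing to measure. T155-Gal4 gives no surviving larvae with UAS-hid, and the same is true of AB1-, C147- and 34B-Gal4. This does not show that the glands are indispensable, since another driver gives larvae that lack detectable glands and can still pupariate.

That driver is the third-chromosome, GawB-derived hsp70-Gal4, used without heat shock. Unheated, it is active in the glands through all three instars and not detectably elsewhere. Obtain this particular insertion, as other hsp70-Gal4 lines may behave differently. Nor should a substitute be chosen by its vector, for the four lethal drivers also come from GawB.

1. Cross hsp70-Gal4 to a stock carrying both UAS-hid and UAS-GFP.nls, and separately to UAS-GFP.nls alone. Set up the same pair for any other driver under consideration.
2. Transfer about 50 hatchlings from each cross to fresh, moist yeast paste. This food supports pupariation, though it may not be essential.
3. Rear at 25°C and never heat-shock. Staying below 30°C is simply a cautious way to avoid inducing Gal4 throughout the body, and the reporter is still confined to the glands at 29°C.
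4. At each instar, examine a few reporter-only siblings for green nuclei outside the glands. The hid larvae cannot settle this point, because hid can kill the cells that would show it.
5. Examine a few hid siblings at the same stages, using the reporter to confirm that the glands are gone. For an adhesion assay, they must be gone before glue is made in the third instar.
6. Count the puparia, and use the yield to size the main crosses.

Survival to pupariation is all this assay requires. Replace T155-Gal4 with unheated hsp70-Gal4 and, once the pilot shows confined expression, timely gland loss and enough puparia, measure detachment force against the reporter-only controls.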